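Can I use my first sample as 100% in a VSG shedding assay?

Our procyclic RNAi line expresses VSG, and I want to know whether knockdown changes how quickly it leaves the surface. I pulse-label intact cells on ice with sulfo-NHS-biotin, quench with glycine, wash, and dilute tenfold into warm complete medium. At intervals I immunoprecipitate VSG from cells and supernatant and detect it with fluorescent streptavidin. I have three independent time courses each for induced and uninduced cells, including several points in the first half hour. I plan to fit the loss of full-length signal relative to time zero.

You can, and your chase needs no changes.

There is a similar experiment in which the first sample can mislead. When VSG is labeled metabolically with [35S]Met/Cys, some procyclic RNAi lines continue building radioactivity into protein for up to half an hour after dilution. That conceals the early decline, so cycloheximide goes into the chase medium unless a pilot shows it is unnecessary.

That problem depends on the label entering through translation. Your biotin was attached chemically to existing surface protein, and you quenched and removed the reagent before warming the cells. Any VSG made afterward has no biotin and is invisible to streptavidin. Stopping translation would gain you nothing and might disturb the cells.

Start by measuring background-corrected bands within the linear range of your scanner, and adjust cell and supernatant lanes to the same number of cell equivalents. For each time course, calculate F(t) as the full-length signal at time t divided by the full-length signal at zero.

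Next, check that the released fragment builds up as the cell-associated band fades. Their sum should be approximately stable. If it drops appreciably, look into recovery and degradation before attributing all the loss to shedding.

Then fit F(t) = exp(−kt) to each series, including the first half hour. Inspect the fit for a warming lag or a plateau, since either would make a single rate a poor summary. Calculate the half-time as ln(2)/k, and use your independent repeats to put a confidence interval on each condition and on their difference. An estimate that lies past your final sample will be poorly constrained.

Finally, report the result as the half-time for loss of surface VSG. Your labeled molecules had already completed their journey through the cell, so this value does not include ER export or delivery.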